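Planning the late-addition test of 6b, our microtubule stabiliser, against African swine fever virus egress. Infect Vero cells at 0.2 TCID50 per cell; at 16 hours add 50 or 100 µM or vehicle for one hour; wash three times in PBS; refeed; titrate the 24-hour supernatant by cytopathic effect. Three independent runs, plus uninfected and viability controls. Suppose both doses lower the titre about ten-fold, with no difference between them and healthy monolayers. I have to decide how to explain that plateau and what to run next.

Let's imagine that we announce an egress block and prove wrong despite good controls. What did we miss? One candidate is 6b carried into the titration. But we wash three times, refeed and then dilute the supernatant extensively to reach the endpoint, so residual drug is unlikely to cost us a log.

Could normal numbers of particles leave with reduced infectivity? About 90% would have to be inactivated or defective. That is less likely than impaired transport, since this virus uses microtubules to travel from its factories to the surface, and its intracellular mature particles are already infectious. Assembly is still under way at 16 hours, though, so reduced production could contribute, and supernatant titres alone cannot separate these effects.

Could we be overreading the plateau? Our doses are only two-fold apart, and endpoint titration typically scatters by roughly 0.3 log, enough to hide a modest slope. Limited solubility could also make the two exposures equal, so we should check for precipitate. Neither possibility removes the ten-fold effect.

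Our likeliest reading is that 50 µM already gives a near-maximal effect under this pulse schedule. The remaining tenth could reflect virus already near the surface, recovery after washout or a little cell lysis, so it does not demonstrate a second exit route. Next we run a dilution series from 50 down to roughly 0.5 µM, measuring supernatant and cell-associated titres alongside nuclease-protected genomes in the supernatant. Fewer released genomes with preserved cell-associated infectivity would support an egress block. A fall in both titres would indicate reduced production, while unchanged released genomes would point to reduced infectivity.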